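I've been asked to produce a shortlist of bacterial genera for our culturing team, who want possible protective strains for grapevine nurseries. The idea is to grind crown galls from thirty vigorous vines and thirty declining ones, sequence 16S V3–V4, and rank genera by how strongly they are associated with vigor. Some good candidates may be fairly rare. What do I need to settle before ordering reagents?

I can't rank rare genera without plenty of bacterial reads. With 341F/785R, gall libraries are nearly all host, chiefly chloroplast. Filtering afterward would leave so little that an absent genus could just be an unsampled one.

So I need a reverse primer that ends on a base shared by bacteria but different in chloroplast. Our Q5 can trim that base off, so I'll have one phosphorothioate bond put between the last two bases. That stops editing on other templates, and I'm taking it as a precaution here.

The shortlist also can't include anything the primer misses. I'll check SILVA, permitting up to five mismatches but none in the last five positions, and tell the culturing team about the gaps.

Labs haven't all had the same success, so three extracts and a blank go first, with old and new primers and otherwise identical PCR. I'll count bacteria, chloroplast and mitochondria separately, expecting the mitochondria to stay.

If chloroplast all but disappears, I'll run the sixty with the new primer, dividing my bacterial read target by the worst pilot fraction to set depth.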